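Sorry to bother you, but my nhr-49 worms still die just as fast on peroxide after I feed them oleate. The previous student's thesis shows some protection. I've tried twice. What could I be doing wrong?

My first bet is that the oleate isn't reaching the worms in good condition. Old stock oxidises, which can add to the stress, and poorly dispersed oleate gives an uneven dose. Try fresh sodium oleate, dissolved in warm water at 100 mM and stirred into agar cooled to about 55°C. Use the thesis dose, or 0.8 mM if none is given, with 0.1% Tergitol NP-40 in both supplemented and control plates. Keep them dark, use them within a week and feed from L1. If you instead mix the lipid into the bacteria just before seeding, try methyl oleate alongside. Given that way, a free acid (and probably its salt) can fail where the methyl ester works, though that may not hold for oleate.

Next, the peroxide may be too harsh. These mutants are very sensitive, and if everything dies by your first or second time point, partial protection will be invisible. Using freshly diluted peroxide, try your current dose, a half and a quarter, scoring hourly at first.

The third possibility is a small difference from the thesis. Check the allele, worm age, food, temperature, form of oleate and whether it used hydrogen peroxide or tert-butyl hydroperoxide. Pick L4s by appearance so that growth differences don't skew the comparison, and look at how big the original effect was.

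You can separate these by running N2 and nhr-49 with and without oleate across those doses, with three plates of about 30 worms each, scored blind. If you can get fat-6; fat-7 doubles, grow some on the same batch, since better growth shows that the oleate is getting in. GC of washed worms is more direct. Protection only at lower peroxide means the assay was too harsh, while N2 dying as fast as the mutant throughout points to the assay or the strain.

If delivery is confirmed and three good runs show nothing, thaw the previous student's stock and go through their raw data with your supervisor. You may be doing nothing wrong, as NHR-49 also controls stress response genes that oleate wouldn't be expected to restore.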